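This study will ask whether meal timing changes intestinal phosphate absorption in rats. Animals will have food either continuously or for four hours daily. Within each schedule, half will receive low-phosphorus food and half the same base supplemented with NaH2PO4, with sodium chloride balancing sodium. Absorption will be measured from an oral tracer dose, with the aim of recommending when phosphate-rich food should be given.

Both schedules will also include equally phosphate-rich food, matched to the control's pH with K2HPO4 and NaH2PO4, with slurry pH verified and cations accounted for. NaH2PO4 adds acid that sodium chloride does not, and with four-hour feeding it can paradoxically increase uptake. If acid drives this, an apparent timing effect could depend on the formulation. The increase is absent in jejunal vesicles with diets at pH 7.2, but findings differ among laboratories and whole-animal absorption may not follow, so we will compare all three diets ourselves. Timing recommendations will rest on the schedule-by-phosphate interaction among pH-matched groups.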